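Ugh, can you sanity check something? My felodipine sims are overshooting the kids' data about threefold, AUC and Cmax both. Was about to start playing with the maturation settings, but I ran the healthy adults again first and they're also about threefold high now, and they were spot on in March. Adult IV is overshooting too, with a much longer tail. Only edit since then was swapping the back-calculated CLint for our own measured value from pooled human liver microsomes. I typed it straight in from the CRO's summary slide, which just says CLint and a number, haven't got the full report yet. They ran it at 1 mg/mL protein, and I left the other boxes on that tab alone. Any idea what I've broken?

Most likely you've entered an apparent CLint with fu,mic still at 1. Felodipine binds heavily to microsomes at 1 mg/mL, so uncorrected values underpredict clearance, which fits the longer IV tail. Leave maturation alone.

Check that box, and ask the CRO for the units, whether CLint is binding-corrected, and fu,mic if measured. Meanwhile, try a predicted fu,mic for 1 mg/mL, applying the correction only once.

If that doesn't fix it, check units. The microsomal field expects µL/min/mg, whereas the slide could be in scaled mL/min/kg. Also confirm the clearance is still assigned to CYP3A4, so gut metabolism and ontogeny apply.

Restoring March's value should recover the adult fits and confirm the edit is responsible. If the corrected measurement still falls short, keep the back-calculated value, since microsomes often underpredict. Get adult IV and oral right before rerunning the kids.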